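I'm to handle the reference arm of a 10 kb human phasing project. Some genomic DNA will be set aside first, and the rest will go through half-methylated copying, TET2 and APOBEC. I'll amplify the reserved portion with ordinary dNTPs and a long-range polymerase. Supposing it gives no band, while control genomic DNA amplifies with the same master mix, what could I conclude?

A missing long product in this workflow sounds familiar. Extensively rewritten templates can resist normal PCR for unknown reasons, and after TET2/APOBEC treatment, 10 kb molecules may need 5-methyl-dCTP in the amplification as well as in the initial copying.

That explanation requires converted DNA, though. My portion leaves the workflow before any enzyme touches it, so it has its native sequence, just like the control.

I could read the blank in the usual way: the reagents work, and something about this sample is wrong, such as too little DNA, fragmentation, an inhibitor or a primer-site variant. I'd check concentration and integrity, then repeat on a dilution with the same ordinary dNTPs.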